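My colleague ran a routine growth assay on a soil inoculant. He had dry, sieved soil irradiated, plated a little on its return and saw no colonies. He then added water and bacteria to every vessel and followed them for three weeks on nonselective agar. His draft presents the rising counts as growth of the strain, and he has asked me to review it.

His only sterility check came before the soil was wetted and incubated. Dry soil can retain a few living cells even after 50 kGy, and these could escape that check, then multiply. Whether they did here is unknown, so his counts do not yet demonstrate inoculant growth. He should identify each colony type by strain-specific PCR and count only confirmed types. He should also incubate moist, uninoculated leftovers for three weeks, plating periodically and keeping plates at least a week. Any growth calls for autoclaving and retesting the soil before another run.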